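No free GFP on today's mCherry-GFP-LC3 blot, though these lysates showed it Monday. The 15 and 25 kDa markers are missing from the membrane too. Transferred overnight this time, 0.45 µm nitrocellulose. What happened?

Most likely the small proteins went straight through the membrane overnight. Free GFP is only about 27 kDa, and 0.45 µm nitrocellulose holds proteins that size poorly during long transfers. Losing the 15 and 25 kDa markers too points to the transfer, so your lysates are probably fine.

Rerun them and transfer onto 0.2 µm nitrocellulose or PVDF at 100 V for about 60 minutes, in cold Tris-glycine buffer with 20% methanol and no SDS. That should also transfer the roughly 70 kDa full-length reporter well. If you only have 0.45 µm, go back to Monday's conditions. If it has to be overnight, use 0.2 µm at 20 to 25 V in the cold room.

The other possibility is that the small proteins ran off the gel. If you saw those markers before transfer, you can rule that out. Otherwise, Ponceau stain today's membrane: lanes that fade towards the bottom suggest blow-through, while strong bands right to the edge, with the next marker sitting very low, suggest an overrun. For that, use a 12% or gradient gel and stop before the dye front leaves.

On the repeat, put a second membrane behind the first to catch anything passing through, and check for both small markers before spending antibody. Don't quantify today's blot, since it will underestimate cleavage.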